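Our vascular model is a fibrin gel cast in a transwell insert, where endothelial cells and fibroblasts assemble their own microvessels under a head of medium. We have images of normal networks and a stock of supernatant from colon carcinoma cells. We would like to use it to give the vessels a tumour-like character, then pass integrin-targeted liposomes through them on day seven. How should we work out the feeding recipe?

Begin with how the measurement arises. A liposome reaches its target only if an open lumen carries it there, so useful data require both a tumour-like wall and a connected path.

Conditioned medium affects these differently. Increasing its share raises markers such as integrin αvβ3, but also keeps vessels sprouting and widening when they should stabilise. At half strength or above, expect distorted networks and unreliable flow. It follows that perfusion must set the dose, and about one-third is the starting point.

That fraction is known to work with supplemental VEGF and FGF withdrawn early, so adopt that schedule too. Other supplements should stay constant. If the conditioned fraction is f and contains none of them, the fresh portion needs 1/(1 − f) times their normal strength, or 1.5 times at one-third.

1. Condition 20 mL of medium with about one million tumour cells for five days and clear the debris.
2. Give all gels, including controls, complete endothelial medium for 24 hours, then omit VEGF and FGF.
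3. From 48 hours, feed 1 mL conditioned medium per 2 mL of the strengthened fresh medium.
4. Restore a head of about 10 mm and reverse it daily, adjusting for interstitial flow of a few micrometres per second. Replace medium every 48 hours, or daily for small volumes.
5. At about 168 hours, confirm passage of 70 kDa dextran before adding liposomes. Look for tortuous vessels roughly half again as wide as controls.

The limit rests on qualitative evidence from one tumour line in chips, so pilot fractions around and below one-third in your inserts, with matched cell-free medium controls. Unconditioned networks can also perfuse with continued VEGF and FGF, so try both schedules with and without conditioning. Keep a recipe that changes shape while reliably passing dextran.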